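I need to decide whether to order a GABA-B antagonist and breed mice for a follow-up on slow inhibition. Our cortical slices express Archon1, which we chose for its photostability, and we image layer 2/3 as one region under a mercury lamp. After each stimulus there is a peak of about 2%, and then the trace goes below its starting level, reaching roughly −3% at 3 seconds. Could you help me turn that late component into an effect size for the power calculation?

Most people would integrate the negative phase and use its mean and variance to size the experiment. Here that could give you a study of fading light. Archon1's durability in laser-illuminated cells says little about lamp-illuminated tissue, which can lose several percent over your sweep, perhaps through background bleaching. That is enough to account for your entire dip. Evidence on the size is scant, so check it before ordering anything.

Collect sweeps with no stimulus in each field, keeping lamp intensity and timing unchanged. Using raw data, work out 100 × (F_start − F_end) / F_start, and record the brightness and absolute loss. An unlabeled slice will indicate how much comes from the tissue itself.

Next, subtract the no-stimulus trace from the evoked trace and divide by resting fluorescence. Process an independent no-stimulus sweep identically, and integrate both over the same late window.

If the corrected dip clearly exceeds that residual, base the power calculation on the corrected values. Otherwise, these recordings do not yet show slow inhibition for the antagonist to block.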